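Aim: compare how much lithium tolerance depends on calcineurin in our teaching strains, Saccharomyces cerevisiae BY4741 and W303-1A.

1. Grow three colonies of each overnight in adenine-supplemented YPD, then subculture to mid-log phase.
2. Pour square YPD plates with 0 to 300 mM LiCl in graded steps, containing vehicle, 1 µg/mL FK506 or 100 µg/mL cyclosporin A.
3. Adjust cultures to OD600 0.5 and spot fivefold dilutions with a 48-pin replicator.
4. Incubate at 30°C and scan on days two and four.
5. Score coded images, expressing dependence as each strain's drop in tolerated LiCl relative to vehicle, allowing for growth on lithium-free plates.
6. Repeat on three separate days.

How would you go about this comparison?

The comparison rests on whether the drugs report calcineurin inhibition equally well in both backgrounds. One concern is that W303-1A is a tryptophan auxotroph, and FK506 can impair amino acid uptake independently of calcineurin. That is mainly a problem at doses well above 1 µg/mL, however, and your lithium-free drug plates would reveal a general growth penalty. Cyclosporin A also acts through a different immunophilin, so agreement between the drugs would argue against an FK506 side effect. Unequal uptake or efflux is possible, but both doses are conventional for inhibiting yeast calcineurin, and similar shifts with two unrelated compounds would make it a less likely explanation.

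The strains may also start with different lithium tolerance, for example through differences at the ENA pump locus or in SSD1. This would confound a comparison at a single concentration, but you use a graded series and refer each strain to its own vehicle control. The range up to 300 mM is reasonable for these strains on YPD, and the scans will show directly if an endpoint falls outside it. Background differences in calcineurin-regulated efflux are part of what you want to measure.

The medium raises little concern. Lithium is much more toxic on galactose because it inhibits phosphoglucomutase, but you are using glucose. YPD supplies the methionine that BY4741 needs, and added adenine limits the slow growth and red pigment associated with ade2 in W303-1A. Equal optical densities may contain somewhat different cell numbers, but that largely cancels within each strain, while the two scans help separate delayed growth from failure to grow.

I would go ahead as planned. I am fairly confident that it will give a fair comparison of calcineurin dependence in these two strains, and the remaining risk of a drug-specific artefact is small and should be visible in the controls you already have.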